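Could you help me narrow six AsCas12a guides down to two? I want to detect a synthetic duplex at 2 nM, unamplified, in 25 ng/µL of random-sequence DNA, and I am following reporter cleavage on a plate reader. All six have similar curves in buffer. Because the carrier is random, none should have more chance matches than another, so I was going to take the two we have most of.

Equal numbers of chance matches can still produce severalfold different slowdowns, so counting cannot settle this. Look at each guide's seed, the eight spacer bases nearest the PAM. Favor seeds with about five or more purines, then choose those lowest in GC, since these tend to be delayed least. Avoid pyrimidine-rich seeds, above all uracil-rich ones, which tend to be delayed most. The pattern comes from few guides and has exceptions, so test your favorites in the carrier and compare their times to half of plateau fluorescence.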